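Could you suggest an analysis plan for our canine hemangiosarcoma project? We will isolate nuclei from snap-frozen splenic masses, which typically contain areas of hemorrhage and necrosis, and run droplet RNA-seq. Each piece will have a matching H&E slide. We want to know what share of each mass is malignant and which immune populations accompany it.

Your malignant share could depend on the mitochondrial filter, so test that first. In some frozen anaplastic thyroid carcinomas, a high-mitochondrial cluster holds most of the nuclei, including probable tumor cells, and a routine 5% cutoff discards it. Whether hemangiosarcoma behaves this way is an open question.

1. Correct ambient RNA, remove doublets and apply your normal count and gene thresholds.
2. Process every mass twice, with mitochondrial limits of 5% and 50%.
3. Subcluster the nuclei admitted only at 50%. Compare them with the others for gene counts, intronic reads, lineage markers and inferred copy number, which helps distinguish malignant from normal endothelium.
4. Remove as debris those with few genes, few intronic reads and no recognizable lineage.
5. Compare tumor content with the H&E slide, since both runs miss nuclei above 50% or lost during isolation.

This reveals whether you are losing cells, without explaining the mitochondrial signal. If the tight limit costs many good nuclei or changes the malignant share, relax it and report both results. Otherwise, stay at 5%.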